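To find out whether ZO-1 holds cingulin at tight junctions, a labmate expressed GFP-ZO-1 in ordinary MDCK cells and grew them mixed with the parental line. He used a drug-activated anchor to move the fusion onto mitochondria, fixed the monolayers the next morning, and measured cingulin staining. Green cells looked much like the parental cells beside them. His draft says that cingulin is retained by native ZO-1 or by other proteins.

The images show where cingulin ends up, but it could have left and returned overnight. Abruptly extracting a tagged scaffold can break up complexes even when native protein is available, and the release may last less than an hour. It can also reach adjacent cells, making both sides of his comparison look alike. This behavior is known for fly Dishevelled, and he would need to test whether ZO-1 shares it.

He should first watch the fusion live, fix as soon as it clears the junctions, and continue hourly. At each time, he should measure cytoplasmic cingulin in a constant circle that excludes membranes, row by row away from each green patch. The reference belongs where that profile flattens, and values should be averaged per monolayer. Vehicle, drug-only and anchor-without-target cultures provide the controls.

Next he should stain for total ZO-1 and repeat in knockout cells carrying the fusion, varying the tagged-to-native ratio in other cultures. Any release needs confirmation by inducible cleavage, with total cingulin, E-cadherin and actin unchanged. A knockout alone could miss it.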